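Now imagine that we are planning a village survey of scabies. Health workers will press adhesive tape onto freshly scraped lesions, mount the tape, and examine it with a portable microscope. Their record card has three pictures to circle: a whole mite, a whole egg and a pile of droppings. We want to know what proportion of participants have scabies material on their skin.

Ask yourselves what they would circle for a leg. In ordinary blade scrapings, around a third of slides with scabies material show fragments but no whole mite or egg, and this card misses them unless droppings are present. The pieces may come from blades cutting mites, or from eggs hatching. Tape might behave differently, and new pictures won't necessarily outperform your workers' usual judgement. So define mite and shell fragments, and reread consecutive mounts blind, through 30 to 50 positives. If two readers agree on fragments among the negatives, add both categories, count them as positive, and report both rates.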